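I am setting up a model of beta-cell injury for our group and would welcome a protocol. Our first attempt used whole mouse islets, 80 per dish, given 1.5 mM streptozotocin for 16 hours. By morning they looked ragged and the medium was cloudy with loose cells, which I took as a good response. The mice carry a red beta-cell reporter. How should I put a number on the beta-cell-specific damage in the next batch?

Ragged islets at 1.5 mM suggest that you have overshot the selective range. That exposure can kill nearly every islet cell, despite the drug's preference for GLUT2-expressing cells. Selective injury is more likely around 1 mM, although this guidance comes from one laboratory and needs checking in yours.

Rest the next batch for 24–48 hours. Give 70–100 islets per dish vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved drug for 16 hours, and photograph them. Trypsinize them and add back the medium, since it holds shed dead cells. Stain with a viability dye that outshines beta-cell autofluorescence.

On the cytometer, exclude debris and count living red cells, living non-red cells and dead cells. Leave the dead unclassified, because dying beta cells lose their reporter. Calculate each living group's percentage of all three groups combined, then divide treated by vehicle. Counting beads will show whether recovery was comparable.

Your working dose should reduce beta-cell survival and leave non-beta survival close to one. If both drop, use less.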